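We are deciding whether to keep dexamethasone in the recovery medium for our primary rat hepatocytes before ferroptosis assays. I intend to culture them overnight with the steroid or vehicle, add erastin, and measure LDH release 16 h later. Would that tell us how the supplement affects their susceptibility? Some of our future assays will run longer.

Your lone 16 h reading is being asked to speak for longer exposures. In a line of human kidney tubular cells, dexamethasone pretreatment increases erastin killing over vehicle at that hour but reduces it at 24 h. That makes hepatocytes worth checking, although they may not share the reversal. From each of three isolations, compare steroid and vehicle wells at the onset of death and again when vehicle losses are heavy, using percent of total LDH. Record the two directions separately, and keep your medium unchanged until you have both.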